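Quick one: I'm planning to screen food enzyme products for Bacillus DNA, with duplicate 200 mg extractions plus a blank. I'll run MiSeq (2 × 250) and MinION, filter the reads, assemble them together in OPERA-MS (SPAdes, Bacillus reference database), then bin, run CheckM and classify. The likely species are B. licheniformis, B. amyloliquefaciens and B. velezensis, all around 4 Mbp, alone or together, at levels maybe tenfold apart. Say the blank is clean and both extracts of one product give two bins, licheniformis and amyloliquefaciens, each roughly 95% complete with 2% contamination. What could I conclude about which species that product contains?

Let's start with what the assembler can separate. B. licheniformis is distant from the other two, so we expect it to form its own bin. B. amyloliquefaciens and B. velezensis share roughly 94% nucleotide identity and nearly identical composition. If one is tenfold scarcer, its sequence can be collapsed as minor variation, clustered with its relative or left in unbinned fragments. Long reads offer limited protection because OPERA-MS uses them to scaffold a short-read assembly.

Would we notice? CheckM counts single-copy markers, and a collapsed genome still has about one of each, so 95% completeness and 2% contamination fit either one species or two. Both extracts would collapse alike, and the blank only addresses introduced DNA.

So we can conclude that the product contains DNA from B. licheniformis and at least one member of the amyloliquefaciens group, probably dominated by B. amyloliquefaciens if the reference is correctly named. We cannot exclude B. velezensis or claim exactly two species. To settle that, we map all reads competitively against verified genomes of all three, looking for coverage across velezensis-specific regions and minor alleles linked on MinION reads, then confirm with specific qPCR.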